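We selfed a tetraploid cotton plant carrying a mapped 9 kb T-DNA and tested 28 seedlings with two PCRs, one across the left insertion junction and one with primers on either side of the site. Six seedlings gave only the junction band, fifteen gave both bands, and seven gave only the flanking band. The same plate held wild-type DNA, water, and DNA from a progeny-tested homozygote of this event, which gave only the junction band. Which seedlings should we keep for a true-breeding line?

The calls can be derived from what each chromosome contributes to each tube.

1. Write T for the insertion allele and + for the intact allele. Only T has T-DNA joined to this stretch of genome, so a junction band means at least one T.

2. The flanking primers lie close together on +, but 9 kb farther apart on T, which is too far for a short extension. If they amplify nothing else, a flanking band means at least one +.

3. Examine that condition, because cotton has homeologs. In wild-type DNA, the perfectly matched target can outcompete them. In T/T DNA, that competition disappears, and a homeolog may yield a band of the same size. A homozygote then looks hemizygous. With an untested assay, you would therefore sequence the flanking product from the two-band plants themselves.

4. Here, a confirmed T/T plant was run under the same conditions and gave no flanking band. Its junction band shows that its DNA was amplifiable. The homeologs had their chance to amplify without competition and did not, so the condition holds and no extra sequencing is needed.

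5. Read the gel as usual. Junction only means T/T, both bands mean T/+, and flanking only means +/+. There are six homozygotes, fifteen hemizygotes and seven seedlings without this insertion.

6. Compare the counts with inheritance. Under disomic segregation, each gamete of a hemizygote carries T with probability 1/2. Selfing therefore gives 1/4 T/T, 1/2 T/+ and 1/4 +/+. For 28 seedlings, the expected counts are 7, 14 and 7, which are close to those observed.

Keep the six seedlings that gave only the junction band, and self them to establish the line.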